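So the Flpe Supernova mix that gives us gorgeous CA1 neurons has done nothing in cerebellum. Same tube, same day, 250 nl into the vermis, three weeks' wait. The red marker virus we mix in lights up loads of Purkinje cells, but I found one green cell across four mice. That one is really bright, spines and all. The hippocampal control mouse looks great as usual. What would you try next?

I'd try much more TRE-Flpe virus, keeping the reporter constant. Supernova relies on leaky TRE expression to start its feedback loop, and that leak varies with cell type, so Purkinje cells can need 30 to 300 times more driver than CA1. Your one bright cell suggests that amplification works but rarely starts, while the controls argue against a bad tube or missed injections.

1. Test driver:reporter genome ratios of 1:10, 1:30 and 1:100, with two or three mice each and the same volume and wait. With PHP.eB, 1:30 is a reasonable start, though the best ratio depends on your stocks. At equal titres, that's 3 µl reporter, 1 µl tenfold-diluted driver and 1 µl twofold-diluted marker. Keep the reporter concentrated, because activation falls steeply with fewer genomes per cell. Choose the ratio giving separable arbors just outside the injection centre.

2. Meanwhile, stain your existing sections for GFP. Many faint Purkinje cells would suggest slow amplification or weak expression, so wait five to six weeks next time. Finding no extra cells favours the dose explanation.

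3. If the marker uses a different capsid or promoter, it may overstate how well the reporter works there. Inject one mouse with the reporter plus plenty of constitutive Flp. Widespread green points back to TRE leak, whereas little green means you should match the marker's capsid and promoter.

If the titration fails, bypass the leak with highly diluted constitutive Flpo, starting around 1:1,000 and 1:10,000, and a strong Flp-dependent reporter. Cut sagittally either way, because Purkinje arbors lie flat in that plane and you'll catch far more of them whole.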